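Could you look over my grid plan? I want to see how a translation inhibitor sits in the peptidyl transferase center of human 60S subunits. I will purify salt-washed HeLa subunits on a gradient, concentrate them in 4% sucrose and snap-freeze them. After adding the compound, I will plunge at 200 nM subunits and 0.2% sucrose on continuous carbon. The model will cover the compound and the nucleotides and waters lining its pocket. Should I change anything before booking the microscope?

Your preparation suits your question. Frozen, gradient-purified 60S subunits can aggregate and lose order in their peripheral rRNA when prepared with this little sucrose, even on carbon. That matters when a conclusion rests on expansion segments or the L1 stalk, and for such work I would use about 12% sucrose in the stock and 1.2% on the grid.

Everything you intend to model, however, lies in the peptidyl transferase center. That is part of the rigid core, which can reach about 2 Å at the levels you propose. Here is my plan.

1. Concentrate and freeze the subunits in 4% sucrose.
2. Add the inhibitor and dilute to 200 nM subunits and 0.2% sucrose, keeping the inhibitor at its intended concentration.
3. Screen the carbon grids as usual, and collect from areas with good ice and separate particles.
4. Refine the subunit, and judge the compound's pose from the local density.

Low sucrose is adequate when only the core matters, so book the session and keep your protocol.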